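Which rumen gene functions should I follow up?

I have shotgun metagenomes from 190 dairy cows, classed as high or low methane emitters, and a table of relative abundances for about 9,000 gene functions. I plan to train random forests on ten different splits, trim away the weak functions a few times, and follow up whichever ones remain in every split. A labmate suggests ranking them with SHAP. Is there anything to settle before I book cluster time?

Settle the ranking score, because it can decide whether you get a list at all. Under your rule, one missed cutoff eliminates a function. SHAP selections can overlap too little to leave anything, even with normal accuracy. Averaged Gini importance tends to repeat better.

Within each training set, fit 20 forests with different seeds and validation holdouts, then average their `feature_importances_`. Plot the averages from largest to smallest, join the endpoints, and keep functions above the point farthest below that line. Refit on those for up to five rounds, recording median AUC and the functions kept in ten, at least eight, and any splits.

Look first at the round with the best AUC, but go back if its list is tiny. If emitters separate easily, a few functions maintain accuracy while informative ones get trimmed. Check that the overlap plateaus as splits accumulate and test AUC stays near the untrimmed model's.

Experience varies between labs, so compare both scores' selection frequencies on identical splits. Repeatable doesn't mean biologically right, so confirm in another herd.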